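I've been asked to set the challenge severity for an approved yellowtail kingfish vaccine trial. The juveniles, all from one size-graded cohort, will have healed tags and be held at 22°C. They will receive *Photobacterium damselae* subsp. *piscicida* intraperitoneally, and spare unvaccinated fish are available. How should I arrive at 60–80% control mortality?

The obvious concern is that pilot fish won't represent trial fish, but these share a cohort and size grade.

I also notice that the animals have unbroken coverings, and anything stopped by a covering looks weaker than it is. Heavily ensheathed brain vessels can escape antibody staining, possibly through such exclusion. In kingfish, skin and mucus probably explain why brief baths kill few fish, inconsistently, even at 10⁷ CFU/mL, unless a 1–2 mm tail cut is first made under anesthesia.

That problem requires the bacteria to start outside, however. Mine will go through a needle into the body cavity, a route that gives dose-dependent mortality. Ordinary titration is right, with no cut. I'll inject a dilution series at constant volume into anesthetized spare fish, verify doses by plate count and take the one that falls in the target range.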